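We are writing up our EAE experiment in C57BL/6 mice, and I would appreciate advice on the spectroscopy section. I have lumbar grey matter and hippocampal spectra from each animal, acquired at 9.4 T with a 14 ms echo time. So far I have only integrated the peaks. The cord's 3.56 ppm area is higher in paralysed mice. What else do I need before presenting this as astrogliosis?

You need histology for that claim. Your area measurement supports only "probably glycine, with a possible myo-inositol contribution". Glycine is a plentiful transmitter in lumbar grey matter and apparently makes up most of this peak, and the two overlap too closely for integration to divide them.

Start by fitting the spectra up to 4.2 ppm with a sequence-matched basis that includes both molecules. Then drop glycine and see whether the residual at 3.45–3.65 ppm grows. It should do so clearly in cord and hardly at all in your hippocampal data.

Tabulate how many mice per group give Cramér-Rao bounds within about 15% for each metabolite. Be prepared for few usable myo-inositol values, in which case you cannot say whether it changed. Check creatine against water before using it as a denominator.

The assignment rests on limited evidence, so back it with phantoms and some 30 ms scans, where glycine should outlast myo-inositol. Present a confirmed glycine increase as a change in amino acid metabolism during neuroinflammation.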